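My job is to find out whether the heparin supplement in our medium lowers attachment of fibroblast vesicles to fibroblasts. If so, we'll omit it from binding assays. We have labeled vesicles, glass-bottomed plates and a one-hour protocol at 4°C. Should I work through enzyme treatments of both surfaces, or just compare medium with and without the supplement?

Subtracting a blocked signal makes me cautious, since an agent with several actions can lend them all to one supposed target. Heparin can suppress fibroblast vesicle binding even where native heparan sulfate is a barrier, whose removal doubles binding or more. Reports conflict, so anyone assigning that sugar a role should check by digestion, with room to detect a several-fold rise.

But that error requires an inference from heparin to heparan sulfate, and my question stops at heparin. Whether it masks proteins or clumps vesicles, lower attachment means we omit it. I'll run paired wells with and without the supplement at its usual concentration, add equal vesicle numbers, and compare fluorescence per nucleus.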